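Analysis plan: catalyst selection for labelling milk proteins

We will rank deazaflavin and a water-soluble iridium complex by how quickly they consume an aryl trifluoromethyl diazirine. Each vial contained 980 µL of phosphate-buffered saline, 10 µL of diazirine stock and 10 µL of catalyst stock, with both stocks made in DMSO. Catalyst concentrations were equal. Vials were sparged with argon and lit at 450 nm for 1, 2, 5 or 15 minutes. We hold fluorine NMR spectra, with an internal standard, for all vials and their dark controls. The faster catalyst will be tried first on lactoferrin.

The two series will be compared directly. A common solvent can distort this kind of ranking when it is rich in DMSO, as when half the volume is DMSO to dissolve a hydrophobic competitor. Illuminated deazaflavin turns that solvent into dimethyl sulfone and breaks down sooner, which makes it look weaker than it is in buffer. Our vials contained 20 µL of DMSO per millilitre, or 2%, a carryover that deazaflavin tolerates. Both catalysts were therefore measured in a suitable medium close to that of the application, and no repeat in another solvent is needed.

For each spectrum, we will divide the diazirine integral by the standard integral to obtain R. Percentage conversion will be 100 × (1 − R/R₀), with R₀ taken from the matching dark control. We will plot conversion against time and rank the catalysts at the points before either reaches completion. If both have finished by one minute, we will report the ranking as unresolved. Otherwise, the faster catalyst will proceed to lactoferrin labelling in aerated buffer.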